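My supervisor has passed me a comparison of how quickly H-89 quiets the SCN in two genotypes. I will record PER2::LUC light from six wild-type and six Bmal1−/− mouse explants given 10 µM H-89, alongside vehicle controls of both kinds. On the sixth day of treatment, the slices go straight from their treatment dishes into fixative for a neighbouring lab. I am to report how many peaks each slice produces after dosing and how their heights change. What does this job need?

H-89 and Bmal1−/− tissue together remind me of a difficulty with recovery experiments. After chronic treatment, wild-type SCN explants restart immediately on washout, while the mutants usually restart only after a second one, going by qualitative observations. That matters when someone reads a flat trace after one medium change as a rhythm permanently lost.

My slices go into fixative directly from the drug. Every point I analyse comes from before or during treatment, and my question is how fast the rhythm fades. Whether the mutants' slow return depends on extra washing or extra time, it cannot affect measurements made before any drug is removed. The ordinary treatment recording is the right design.

1. I'll set up the explants on membrane inserts at 36 °C, each with 1.2 ml of recording medium containing 0.1 mM luciferin.
2. I'll record several baseline cycles, so that each slice supplies its own reference for peak height.
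3. At a medium change, I'll add 10 µM H-89 or the matching vehicle and note the time. The vehicle slices will show how much fading comes with culture alone.
4. I'll leave the dishes undisturbed and record until the sixth day.
5. I'll fit the baseline of each trace and pick out peaks individually. Untreated mutants have very uneven intervals, averaging about 18 hours, so a fixed 24-hour fit would describe them badly.
6. I'll count the peaks after dosing, divide each one's height above the fitted baseline by that slice's mean pretreatment height, and compare drug with vehicle within each genotype.

I expect the mutant rhythms to stop immediately and the wild-type rhythms to damp over continued exposure. I'll fix the slices on day six as planned and report the peak counts and relative heights as the response to H-89.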